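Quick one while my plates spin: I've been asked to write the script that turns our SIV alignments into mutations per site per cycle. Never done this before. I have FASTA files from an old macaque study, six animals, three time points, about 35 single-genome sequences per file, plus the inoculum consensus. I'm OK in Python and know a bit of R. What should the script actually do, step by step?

I'd have it count independent premature stops and divide by the opportunities to make one. Lethal mutations are lost each generation, so their frequency approximates the rate per cycle without your knowing how many cycles have passed. Biopython and SciPy are enough.

1. Load the sequences with animal and time point labels. Confirm whether they are plasma RNA or cell DNA, since proviruses accumulate defects and break that assumption.
2. Align to the inoculum consensus with MAFFT and check the reading frame by eye. Mask gaps and ambiguous bases, and set frameshifted sequences aside.
3. Flag APOBEC hypermutants with a Hypermut-style test, usually at p < 0.05, and report results with and without them. Also look for excess G to A stops at tryptophan codons in GG or GA contexts. If you find editing, give its target sites their own rate. Stops recur independently there, so merge them only with evidence of common ancestry.
4. Try all nine single-base changes at each reference codon and record those giving a stop. Exclude the natural stop and regions where truncation is tolerated, notably the gp41 cytoplasmic tail. Use each founder lineage's consensus where it differs from the inoculum.
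5. For every sequence, count readable opportunities and observed stops at those codons, saving each stop's position and base change.
6. Outside editing sites, pool each animal's time points and count each position and base change once, unless it clearly arose in different founder lineages. Chance matches are negligible at this depth, but stops can be inherited, probably because intact genomes in the same cell supply the missing protein. Also report the repeats and the uncollapsed estimate.
7. Calculate the rate as 3 × independent stops / opportunities, summing opportunities over all sequences, including identical ones. The 3 converts one specific base change into all three possible changes per site, assuming they are equally likely.
8. Output counts, rates and exact Poisson 95% intervals per animal and pooled, keeping samples with zero stops.

Test it first on a toy alignment with planted stops, including one repeated across time points. With about 630 sequences, expect few events and a rate of order 10⁻⁵ to 10⁻⁴. Treat it as an upper estimate, since cDNA synthesis errors count too and even stops seen once may be inherited.

If the earliest samples precede immune selection, you can cross-check using divergence from the founder divided by elapsed cycles, at one to two days each. That needs a clonal inoculum or a single founder.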